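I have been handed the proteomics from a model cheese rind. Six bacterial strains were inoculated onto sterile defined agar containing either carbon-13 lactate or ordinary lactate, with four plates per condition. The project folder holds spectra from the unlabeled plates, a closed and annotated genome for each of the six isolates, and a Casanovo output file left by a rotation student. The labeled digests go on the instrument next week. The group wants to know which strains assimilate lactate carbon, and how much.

I should search against the proteins encoded by the six genomes and use ordinary target-decoy control.

The Casanovo file did make me pause. When predictions serve as the database, it contains mistakes tailored to the spectra being searched. A wrong sequence of the right mass can displace the real peptide, and no later cleanup restores the lost match. That is why such a database needs a strict score cutoff, starting above 0.99, before the search.

Here, though, every strain on the plates has its own finished genome. My candidate sequences come from DNA, and none was fitted to a spectrum. I have no prediction cutoff to tune, and the student's file can stay out of the database. My plan is the standard one.

1. I will combine the six proteomes, add common contaminants such as trypsin and keratins, and generate reversed decoys.
2. The labeled plates may be highly enriched, so I will mix their digests equally with unlabeled digest before measurement. The light peptides will supply identifications from which the heavy forms can be located.
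3. I will search with MS-GF+, using tryptic cleavage and the modifications appropriate to our preparation, and accept peptides at a 1% false discovery rate.
4. I will measure incorporation in MetaProSIP and confirm that the control plates sit near natural abundance, about 1.1% carbon-13. When reading the ratio of heavy to light signal, I must allow for the light material I added.
5. I will attribute label using peptides unique to one strain, counting leucine and isoleucine as the same, and require three replicated peptides before reporting on a strain.
6. I will summarize each strain's enrichment and its spread across the four plates.

In the report, a strain with too few peptides will be listed as undetermined. I will also mention that lactate carbon can reach a strain through its neighbors.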